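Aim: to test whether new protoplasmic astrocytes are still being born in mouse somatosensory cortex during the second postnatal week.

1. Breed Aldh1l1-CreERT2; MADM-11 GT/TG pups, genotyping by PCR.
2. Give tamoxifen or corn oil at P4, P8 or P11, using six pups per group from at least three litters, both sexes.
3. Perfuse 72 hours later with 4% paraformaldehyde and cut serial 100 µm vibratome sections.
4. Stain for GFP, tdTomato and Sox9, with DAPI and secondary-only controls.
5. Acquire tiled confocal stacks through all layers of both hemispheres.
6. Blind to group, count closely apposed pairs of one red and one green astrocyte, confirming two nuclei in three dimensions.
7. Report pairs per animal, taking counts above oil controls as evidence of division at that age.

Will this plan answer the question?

The strength of this design lies in how the colors arise. Separate red and green cells require recombination after DNA replication, followed by segregation at mitosis. Recombination in a nondividing astrocyte produces a yellow cell, so Cre activity alone should not create your pairs. Confirming two nuclei in three dimensions also guards against mistaking overlapping processes for sister cells.

Tamoxifen does more than activate Cre. It lingers for days, but perfusion at 72 hours confines the P8 and P11 results to the second week. It can slow pup growth and disturb proliferation, although this would more plausibly reduce your counts than create divisions in quiescent cells. Transfer to oil-treated littermates through leakage or grooming would raise the background, again making a positive result conservative. Pairs born earlier through leaky recombination should appear in the age-matched oil controls.

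Aldh1l1 is also expressed in germinal zone progenitors, but closely apposed cortical sisters within three days favor local division, and your aim does not depend on the parent being a mature astrocyte. Sox9, bushy morphology and laminar position should identify the daughters adequately. Chance pairing of unrelated cells is unlikely with such sparse labeling. Fixation can dim the fluorescent proteins, but you stain for both, and serial thick sections limit the loss of partners at cut surfaces.

The remaining limitation is sensitivity. Recombination between chromosomes is rare, reporters take time to accumulate, and some sisters will move apart. The P4 group shows whether the method detects pairs when division is expected. Even so, an empty P11 group would mean that division was undetected rather than absent, and the counts are not absolute birth rates.

I would go ahead as planned. I am fairly confident that an excess of pairs after P8 or P11 dosing would demonstrate astrocyte birth during the second week, because the plausible risks mainly hide real divisions and are unlikely to produce false ones above your controls.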